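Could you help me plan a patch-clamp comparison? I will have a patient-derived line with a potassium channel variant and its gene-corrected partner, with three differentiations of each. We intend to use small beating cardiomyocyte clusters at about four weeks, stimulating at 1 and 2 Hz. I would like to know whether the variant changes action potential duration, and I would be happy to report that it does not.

To make a negative answer credible, add spontaneous recordings. Paced clusters can miss a duration difference that free beating reveals. That is established for one KCNH2 variant combination in immature cells of one background, so check it in yours.

1. Declare spontaneous and paced duration at 90% repolarisation as endpoints, correcting for two tests.
2. Begin every perforated-patch recording with stable spontaneous activity and no holding current.
3. Pace next at 1 Hz, with 3 ms pulses at 1.2–1.3 times threshold, until duration settles. Keep 2 Hz secondary, since slow repolarisers can drop out there, and give the fraction captured at each rate.
4. Average at least ten consecutive beats per condition for duration, cycle length, upstroke velocity and the take-off voltage just before the upstroke.
5. Compare overlapping cycle lengths if the longer-duration line is slower, since rate alone could explain its longer beats.

Should only spontaneous duration differ, test whether pacing narrows the gap in the same clusters. If it does not clearly do so, try paced monolayers. Reserve "no detectable difference" for agreement under both conditions.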